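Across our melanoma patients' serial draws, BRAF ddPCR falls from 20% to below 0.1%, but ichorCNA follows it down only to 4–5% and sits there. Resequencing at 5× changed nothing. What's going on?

You've most likely hit ichorCNA's floor, since a true 4–5% should give roughly 2% mutant BRAF. In some labs it levels off there despite extra depth, while in others it falls to zero, and the reason isn't known.

Overlay the plateau plots and run healthy plasma prepared identically. If they share a pattern, suspect coverage bias and rebuild the panel of normals from 10–20 matched donors. Rerun with ploidy fixed at 2, subclones off and normal starts of 0.95, 0.99 and 0.995, though the plateau may survive both fixes.

If an individual patient keeps distinct changes or reads well above the plateau, sequence their buffy coat to check for a blood clone. Persistence of their baseline tumor changes would instead warrant a second marker, such as TERT promoter ddPCR, since BRAF is only one locus.

Set your floor from the draws with low BRAF as well as held-out healthy donors, who alone can understate it. Report values on the plateau as unquantifiable, and follow low-level disease by ddPCR.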